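Dear colleague,

Chromatin immunoprecipitation is meant to tell us how well a protein binds chromosomes. Yet if you make that protein from an inducible gene and destroy the cofactors CBP and p300, the cells can produce more of it. The surplus may conceal weaker binding, so people must adjust the inducer until protein levels match.

What I take from this is that a treatment can change the measuring equipment inside a cell along with the thing measured.

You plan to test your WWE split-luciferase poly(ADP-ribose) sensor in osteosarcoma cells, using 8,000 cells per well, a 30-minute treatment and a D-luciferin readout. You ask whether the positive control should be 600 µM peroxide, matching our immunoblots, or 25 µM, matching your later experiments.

Your peroxide corresponds to the cofactor removal, and your luciferase to the inducible gene. Here, however, the error runs downward, and matching expression won't cure it, because the trouble is probably oxidative interference with the light reaction. With the blot dose, you could spend weeks rebuilding a sound construct.

Choose 25 µM. Under these conditions, the sensor brightens from about 12.5 to 50 µM, and more peroxide suppresses it. That limit rests on one cell line, so bracket your dose with twofold steps if you have room. Give the same treatments to cells carrying the R163A mutant, which cannot bind the polymer, and express each line relative to vehicle. Trust a rise confined to the sensor. If both fall, lower the dose.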